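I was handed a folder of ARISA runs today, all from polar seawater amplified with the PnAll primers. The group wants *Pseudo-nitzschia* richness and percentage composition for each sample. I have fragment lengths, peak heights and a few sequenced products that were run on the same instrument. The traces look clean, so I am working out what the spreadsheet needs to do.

My instinct is to count every in-range peak and divide by their total, but that would include *Fragilariopsis oceanica*, which these primers amplify at 190 bp. I would gain a false species and dilute the real ones. Unknown peaks could be other polar genera too. After calibrating sizes, I will use only confirmed targets (142, 147, 150/151 as one species, 168, 178 and 180 bp) for richness and the denominator. I will list 190 bp and the unknowns separately, recalculate with the unknowns included, and sequence any that change the answer.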